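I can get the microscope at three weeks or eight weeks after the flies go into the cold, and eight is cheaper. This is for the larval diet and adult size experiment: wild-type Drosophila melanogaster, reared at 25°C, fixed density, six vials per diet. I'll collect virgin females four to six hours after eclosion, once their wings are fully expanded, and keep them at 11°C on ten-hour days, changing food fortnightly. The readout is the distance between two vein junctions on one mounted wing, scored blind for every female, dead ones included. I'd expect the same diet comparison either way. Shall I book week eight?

The distance you are measuring is set by the time these females go into the cold. Larval diet acts on the growth of the wing disc, the wing takes its final dimensions when it expands after eclosion, and the cuticle then hardens. There is no later moult or growth, and most of the cells between the two wing surfaces are cleared away early in adult life. Five extra weeks at 11°C therefore have very little to act on.

Cold and short days will probably hold young females in reproductive dormancy, which changes their ovaries, fat stores and weight, perhaps differently for each diet. That would matter if you were weighing them or measuring abdomens, but it won't move vein junctions. The familiar effect of low temperature on wing size doesn't apply either, because it operates during development, and yours all develop at 25°C. Collecting after full expansion also removes the worry that chilling could leave wings partly unfolded.

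Survival is the more plausible way for the date to affect the comparison. If small females from a poor diet died sooner, measuring only survivors at week eight would make that group look larger than it was. But you are scoring every female, dead ones included, so the sample is the same whichever date you choose. A dead fly's body shrivels, while the wing blade keeps its dimensions well, and with fortnightly food changes you will be coming across any bodies as you go.

Older wings can also become frayed, but that mostly affects the margin and tip, and flies at 11°C move very little. A distance between vein junctions is much less vulnerable to wear than whole-wing area, and you need only one of each female's two wings. Density, replication and blinding are the same on both dates, so they give no reason to pay more.

I would expect the same diet comparison either way, just as you do. Book week eight and run it as you have planned.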